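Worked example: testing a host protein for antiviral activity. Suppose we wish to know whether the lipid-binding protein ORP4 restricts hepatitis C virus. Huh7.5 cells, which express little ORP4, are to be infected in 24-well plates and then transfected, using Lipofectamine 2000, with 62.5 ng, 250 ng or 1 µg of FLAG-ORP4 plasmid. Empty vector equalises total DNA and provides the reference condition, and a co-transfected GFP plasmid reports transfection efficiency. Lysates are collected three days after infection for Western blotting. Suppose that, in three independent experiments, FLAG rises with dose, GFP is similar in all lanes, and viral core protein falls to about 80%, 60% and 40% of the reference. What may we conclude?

Consider what one of these cells goes through. The virus enters first and begins translating and copying its RNA. Lipid and DNA complexes arrive next, and ORP4 builds up over roughly the following day, leaving much of the remaining time to affect replication, core accumulation and spread. Transfection stresses the cell and disturbs its membranes, which matters to a virus so dependent on lipids. However, with total DNA equalised and the same amount of Lipofectamine, reference cells experience that too, so it is unlikely to explain a trend with ORP4 dose.

As ORP4 accumulates, the cell could become sick or divert its resources into making the protein, lowering core nonspecifically. To account for a 60% fall, that would require substantial cell loss or suppression of protein synthesis. GFP is made in largely the same cells and should then fall as well. Its constancy argues against this, although GFP is stable and could miss late toxicity, so a viability reading at the top dose is a reasonable supplement.

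A neighbouring cell may take up no plasmid and keep making core throughout. At lysis its contents are pooled with the rest, which dilutes the effect rather than creating it. Reaching 40% of the reference implies either that most infected cells were transfected or that reduced virus output also limited spread, and both are plausible over three days in Huh7.5 cells.

With comparable loading and unsaturated blots, you may conclude that ectopic ORP4 lowers HCV core accumulation in a dose-dependent manner, by about 60% at the highest dose, which supports an inhibitory effect on the virus in these cells. The experiment does not identify the affected step or show that native levels of ORP4 restrict infection. Viral RNA and infectious titres would help locate the step, and depletion in cells that express ORP4 would test its natural role.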